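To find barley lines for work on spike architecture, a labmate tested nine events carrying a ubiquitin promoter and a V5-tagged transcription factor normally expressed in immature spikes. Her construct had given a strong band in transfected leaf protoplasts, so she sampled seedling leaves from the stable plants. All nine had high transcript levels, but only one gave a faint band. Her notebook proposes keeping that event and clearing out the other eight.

Those eight events have not yet had a fair test. Leaves may degrade this factor so quickly that it never reaches detectable levels, even though developing spikes accumulate it. Her transfected protoplasts do not vouch for leaf sampling, since their large plasmid dose can probably outpace degradation.

The most useful change is to dissect immature spikes at the stage when native expression peaks. She should sow extra transgene-positive siblings, then run a pilot with spikes, leaves, their nontransgenic counterparts and the transfected extract as a positive control. The pilot matters because native expression is only a first guide, with little evidence across different factors. Once a tissue gives reliable bands, all nine events should be compared in it at matching stages.

Where RNA is present without protein, she should make leaf protoplasts from the stable event and expose them to 50 µM MG132 or solvent-only DMSO for zero, two and four hours. A band unique to MG132 would support proteasomal removal. Whether the tagged factor functions needs its own check, such as mutant rescue.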